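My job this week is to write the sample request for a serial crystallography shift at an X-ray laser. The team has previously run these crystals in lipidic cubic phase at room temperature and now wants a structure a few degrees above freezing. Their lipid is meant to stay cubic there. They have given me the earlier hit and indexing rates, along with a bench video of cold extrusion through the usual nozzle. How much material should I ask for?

Each frame samples whatever thickness of lipid is hanging in the beam when the pulse arrives. A warm stream snaps off regularly, whereas a cold, stiff one can emerge wider and bunch into lumps. Hits could about double. Some would hold several crystals and fail to index, but I'd still expect more indexed frames, so reusing the warm rates could overstate our needs.

The bench video can't settle this, because it leaves out the pulses. I need beam-on footage and dozens of widths at each temperature to get the mean cold-to-warm ratio r. With random dispersion, the warm hit fraction H gives λ = −ln(1 − H), and cold hits should be near 1 − exp(−rλ). At the new H, about −(1 − H)ln(1 − H)/H of hits will be single crystals. Much poorer indexing would make me suspect false hits or damage.

This rests on little evidence, so I'll bring enough for the warm yield and revise after a pilot, using indexed frames per collected frame. If sharp wide-angle rings show that the matrix has crystallized, the forecast is void.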